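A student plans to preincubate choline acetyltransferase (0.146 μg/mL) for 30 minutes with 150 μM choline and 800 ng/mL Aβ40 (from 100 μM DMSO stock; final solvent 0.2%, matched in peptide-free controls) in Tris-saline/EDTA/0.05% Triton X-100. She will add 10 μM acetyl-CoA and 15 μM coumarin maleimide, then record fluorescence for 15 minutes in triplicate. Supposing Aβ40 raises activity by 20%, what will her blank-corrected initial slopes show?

If the slopes misled despite clean controls, the cause would have to be something that blanks and vehicle wells cannot reveal. DMSO is a poor candidate. The peptide is about 185 nM, which brings roughly 0.2% solvent from its stock, and the controls contain the same amount. Any modest solvent effect applies to both rates and cancels in their ratio.

A better hidden candidate is the detection step, since enzyme-free blanks cannot show whether fluorescence keeps pace with coenzyme A release. Aβ40 has no cysteine, however, and is about eighty times less abundant than the dye, so it cannot appreciably consume it. The dye also exceeds the 10 μM of thiol that could ever form. Thiol capture may cause a brief lag, but this scales both traces alike.

Late in the run, acetyl-CoA depletion or maleimide attack on the enzyme's cysteines could bend the curves and narrow the difference. The dye arrives only at the start of measurement, and the early linear portion should be little affected by either process.

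Her blank-corrected initial slopes should therefore be about 20% steeper with Aβ40, or roughly 1.2 times those of the solvent-matched controls.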